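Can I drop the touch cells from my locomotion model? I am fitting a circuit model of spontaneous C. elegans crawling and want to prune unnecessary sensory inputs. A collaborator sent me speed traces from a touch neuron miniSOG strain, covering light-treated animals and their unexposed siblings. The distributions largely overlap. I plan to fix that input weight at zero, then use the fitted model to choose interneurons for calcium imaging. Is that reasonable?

Unexposed miniSOG animals are not necessarily normal, since expression in touch neurons can reduce crawling even in darkness. Your traces measure only what illumination added. If both groups were already impaired, a zero weight would assign real sensory drive to other cells and could misdirect your imaging.

Ask your collaborator for a run containing carriers and noncarriers of matching background, each lit and unlit, plus a mec-4 loss-of-function mutant. Specify hermaphrodites on bacteria, protected from vibration, stray light, and temperature shifts. The lethargy is much weaker off food.

First calculate unlit carrier speed minus unlit noncarrier speed, with an interval that allows for plate and day. Reports of the dark defect are inconsistent and its usual size is unknown, so you cannot borrow a correction.

If that difference is clearly negative, keep the input and request acute silencing data, since the insertion or background could also explain the slowness. If both carrier groups move like noncarriers while the mutant is slow, you have grounds for pruning it under those conditions.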